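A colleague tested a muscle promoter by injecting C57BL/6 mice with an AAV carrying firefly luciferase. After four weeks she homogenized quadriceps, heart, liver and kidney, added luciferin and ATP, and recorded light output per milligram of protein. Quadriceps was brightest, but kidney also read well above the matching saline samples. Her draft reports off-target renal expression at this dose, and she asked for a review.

Her interpretation is sound. A high kidney reading deserves special suspicion when the reporter is placental alkaline phosphatase, because mouse kidney can keep its own phosphatase activity through heating and L-homoarginine treatment. She measured light from firefly luciferase, however, and renal phosphatases do not generate light from luciferin. The ordinary comparison with saline tissue therefore answers her question. She should report the treated mean minus the saline mean with its confidence interval, keep kidney in the figure, and describe the renal expression for the capsid, route and dose she used.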